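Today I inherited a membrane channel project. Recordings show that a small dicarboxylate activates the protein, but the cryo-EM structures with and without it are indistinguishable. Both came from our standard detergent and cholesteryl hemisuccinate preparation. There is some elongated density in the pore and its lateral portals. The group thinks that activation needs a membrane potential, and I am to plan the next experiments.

Before I build anything to supply voltage, I need to ask whether we ever had an unoccupied channel. Cholesteryl hemisuccinate (CHS) carries a carboxylate too. With its sterol wedged in a portal, it could take the ligand's arginines and keep lipids stuck in the pore. Our large ligand excess doesn't reassure me, because CHS collects in micelles, right beside the protein.

First, I'll reopen the maps and trace any sterol head groups toward those arginines. Finding ligand somewhere else won't clear CHS.

Second, and above all, I'll repurify with CHS left out from the moment of solubilization. Dodecyl maltoside followed by LMNG is a workable route, though I should match our old conditions otherwise. I need grids both with and without ligand, or I won't know which change caused what.

Third, I'll run focused classification on the pore and portals in C1, working equally hard on every dataset. Symmetry would smear a one-sided lipid. An unplugged class might be a minority with a backbone only about an ångström away, so I'll watch contents and side chains.

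Fourth, I'll identify whatever remains inside. LMNG tails run to about ten carbons, so 16–18 would point to phospholipid. Tandem mass spectrometry of extracted lipids can tell me what is in the sample, but not where it sits.

Fifth, I'll profile the pore with lipids included and then deleted. If it clears the roughly 1.8 Å radius of bare chloride only after deletion, the obstruction is lipid.

Sixth, I'll patch mutants of the proposed contacts and simulate permeation under voltage, since width alone doesn't prove conduction.

This idea rests on one channel, and lipid gating in real membranes is unproven. For now I'll write, "No ligand-dependent change was detected in CHS." If removal makes no difference, the group's voltage experiment comes next.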